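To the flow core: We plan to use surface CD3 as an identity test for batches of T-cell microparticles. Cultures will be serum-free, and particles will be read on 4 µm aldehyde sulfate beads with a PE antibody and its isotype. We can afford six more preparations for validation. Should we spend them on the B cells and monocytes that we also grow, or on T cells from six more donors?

Serum vesicles would be most people's first concern, but your medium rules them out.

I am more interested in your baseline, which uses one reagent to estimate the background of another. Every probe clings to some things besides its target, and two probes of the same class needn't cling equally. When the test probe is the stickier one, the excess looks like recognition, and it returns in every repeat.

Anti-CD3 can stain microparticles that have no CD3 more brightly than its isotype does. Your identity test could therefore pass a batch from the wrong cells, and six agreeing donors wouldn't reveal that.

So choose the B cells and monocytes, with three preparations of each. Confirm that the cells lack CD3, and harvest their particles exactly as you do the T-cell ones. Stain equal amounts with the same filtered, titrated antibody, keeping clone, fluorochrome and concentration identical.

Please also bring blocked beads without particles for staining, because labs differ on whether blocking keeps antibody off latex. If those stay bright, try staining and washing the particles before coupling, and take the B-cell and monocyte particles through that route too. In either case, subtract their fluorescence from that of the T-cell particles, and adopt CD3 as your identity test only if the difference consistently exceeds the variation among the negative preparations.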